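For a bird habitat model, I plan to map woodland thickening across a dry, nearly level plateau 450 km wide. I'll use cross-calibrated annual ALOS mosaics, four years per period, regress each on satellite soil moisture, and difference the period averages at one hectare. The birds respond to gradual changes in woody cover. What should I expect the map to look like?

Best answer: People will warn you about radar distortion on slopes, but a nearly level plateau leaves little room for that.

I'd look at how the input was made. When readings from different days are joined, subtracting one assembly from another cancels the stable scenery and exposes the mismatches. Modelling their cause removes only the portion that still follows that cause after the supplier's handling.

So be prepared for long, straight bands parallel to the satellite track, even if every annual image looks seamless. Bands with wetter late passes will tend to show thickening, and those with wetter early passes thinning. I can't tell you which will fall where, but your model could treat either as habitat change.

Your regression may leave them largely intact. Striping in ALOS mosaics can be only loosely tied to soil moisture, probably partly because the provider has made adjustments that you can't easily undo. Let the change data identify the bad passes. Compute annual percentage change for each of the 16 early–late pairs, and group pixels by days between acquisitions. Across windows at least three or four paths wide, flag groups whose change statistics fall outside the 10th–90th percentiles. Use both the quartiles and the share of wooded pixels above the all-pair median. Mask wherever over half the overlapping windows agree, and weight each year by the pairs it retains when you build the composites. The bands should then fade.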